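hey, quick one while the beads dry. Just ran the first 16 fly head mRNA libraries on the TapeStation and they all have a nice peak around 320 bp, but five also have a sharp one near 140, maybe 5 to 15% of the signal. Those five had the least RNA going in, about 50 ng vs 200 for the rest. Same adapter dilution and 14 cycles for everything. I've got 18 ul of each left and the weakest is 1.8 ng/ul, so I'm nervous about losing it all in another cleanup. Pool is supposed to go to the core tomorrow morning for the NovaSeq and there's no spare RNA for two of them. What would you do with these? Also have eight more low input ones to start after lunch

That 140 bp peak is almost certainly adapter dimer. I'd pool first and clean the pool, since the combined DNA is safer to handle than five weak libraries. Don't send it as is, because dimer clusters preferentially on the NovaSeq.

1. Check the core's required volume, concentration and dimer limit, often 0.5 to 1%. Your weakest is about 8.5 nM, or 7 to 8 without the dimer, so you have room.
2. Pool the five equimolar using only the 200 to 700 bp region. Take no more than half of each, keeping the rest as insurance.
3. Bring to 50 ul and add 40 ul of well-mixed, room temperature beads (0.8x). Wash twice with fresh 80% ethanol, dry briefly without cracking, and elute in 20 ul. Keep the supernatant until you've confirmed recovery, and expect to lose roughly 20 to 40%.
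4. Run the Qubit and TapeStation again. If dimer is still over the limit, repeat at 0.8 to 0.9x. I'd avoid a gel, which loses more.
5. Combine with the other eleven, giving the cleaned pool five sixteenths of the total moles.

If recovery is poor, go back to the reserved halves or ask whether the core can accept less. As a last resort, give the cleaned pool three or four cycles with P5/P7 primers and clean again, accepting some extra duplicates and a risk of index swapping.

For this afternoon's eight, the likely cause is too much adapter for the input. Use your kit's dilution for 50 ng, or try about fourfold more dilute than last time, made fresh. Add the adapter separately from the ligation mix, and do a second 0.9x cleanup before PCR so the dimer isn't amplified. Stay at 14 cycles unless the kit calls for one or two more. If any are irreplaceable, try the new dilution on a couple with spare RNA first.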